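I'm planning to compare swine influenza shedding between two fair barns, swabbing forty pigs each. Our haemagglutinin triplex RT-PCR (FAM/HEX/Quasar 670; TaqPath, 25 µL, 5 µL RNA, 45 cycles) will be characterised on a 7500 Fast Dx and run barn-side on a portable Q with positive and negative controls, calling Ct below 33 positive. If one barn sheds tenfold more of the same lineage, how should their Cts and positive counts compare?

I'll start with the arithmetic. Tenfold more template crosses threshold 3.3 cycles earlier at perfect efficiency, or 3.6 at 90%. The same lineage means the same primers and dye, and reagents are still in excess at threshold, so competition within the triplex shouldn't compress that gap.

Could moving from the 7500 to the Q spoil this? Different heating, optics and threshold settings might shift Cts by roughly a cycle or two. But both barns are measured on the Q in the same channel, so a constant offset cancels. Even an efficiency drop to 80% would only stretch the gap to 3.9 cycles. An offset would reclassify samples near 33, so I'd run a dilution series on the Q before quoting the laboratory detection limit, but it wouldn't reverse the barns' ranking.

The cutoff matters more for interpretation. Ct 33 is very roughly tens to hundreds of copies per reaction, while pigs shed across several logs. A tenfold increase only gains those pigs that would otherwise fall between 33 and about 36.3. If infected pigs were spread evenly over roughly 15 cycles including that window, about a fifth would change category, or around nine if all forty were infected. If all were already well below 33, none would. Those newly detected weak positives also pull up the higher barn's average Ct, so comparing positives alone can understate the gap.

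I expect the higher-shedding barn to run about 3.3 to 3.6 cycles lower in that lineage's channel, for example 25 against 28.4. With similar infection prevalence, it should have about as many or somewhat more positives, depending on how many pigs sit near the cutoff, with no reason for a tenfold difference in count. I'd go ahead, reporting the full Ct distributions alongside the counts.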